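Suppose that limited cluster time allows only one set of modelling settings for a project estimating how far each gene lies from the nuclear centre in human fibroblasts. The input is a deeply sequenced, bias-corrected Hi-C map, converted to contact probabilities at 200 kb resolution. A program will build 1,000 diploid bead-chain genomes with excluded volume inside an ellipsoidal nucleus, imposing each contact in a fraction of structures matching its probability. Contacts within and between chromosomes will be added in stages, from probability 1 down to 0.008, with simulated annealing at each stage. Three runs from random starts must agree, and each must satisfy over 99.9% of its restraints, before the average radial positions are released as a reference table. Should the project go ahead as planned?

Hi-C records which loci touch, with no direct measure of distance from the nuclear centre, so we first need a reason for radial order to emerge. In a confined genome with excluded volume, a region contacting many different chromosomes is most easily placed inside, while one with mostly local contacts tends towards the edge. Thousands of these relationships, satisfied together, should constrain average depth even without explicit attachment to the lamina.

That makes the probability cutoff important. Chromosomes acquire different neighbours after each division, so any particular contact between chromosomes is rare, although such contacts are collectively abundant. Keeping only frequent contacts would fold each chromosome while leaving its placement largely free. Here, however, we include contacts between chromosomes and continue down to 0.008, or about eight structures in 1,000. But is that low compared with a typical contact between chromosomes? If a bead has a few such neighbours, spread over about 15,000 possible bins, the average probability is around 0.0002. Our cutoff is forty times higher, so we could lose most of them. Omitted restraints cannot be violated, and three runs missing the same information could agree on the wrong positions.

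The strongest contacts might still suffice, and arithmetic cannot settle that. It took computational experiments to find that stopping at 0.008 tends to distort radial profiles, while about 0.002 recovers them at this resolution and population size. Support for that value is narrow and assumes nearly noise-free contacts.

We should therefore change the plan and continue the stages between chromosomes down to 0.002. Saving the 0.008 stage will show cheaply whether positions shift more between cutoffs than between runs, and we should compare the final table with independent imaging before release. We can be fairly confident about going lower, though less so about the exact endpoint.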